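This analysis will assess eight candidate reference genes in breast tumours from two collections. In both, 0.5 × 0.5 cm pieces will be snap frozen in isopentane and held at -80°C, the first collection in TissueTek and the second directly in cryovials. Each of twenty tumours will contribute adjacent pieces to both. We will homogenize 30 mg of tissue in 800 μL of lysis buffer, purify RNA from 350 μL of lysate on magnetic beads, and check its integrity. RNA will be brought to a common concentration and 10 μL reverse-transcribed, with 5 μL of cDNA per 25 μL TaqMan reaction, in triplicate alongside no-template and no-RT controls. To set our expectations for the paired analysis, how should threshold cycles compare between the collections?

We start with the RNA in two adjacent pieces of one tumour. Both are snap frozen and held at -80°C, so degradation should stop about equally quickly. The pieces may differ in fat, stroma and tumour content, but that should scatter the pairs in both directions without favouring either collection.

Next we weigh out 30 mg. Any adhering TissueTek counts as tissue, so the embedded piece could yield somewhat less RNA. We also leave behind more than half the lysate by taking 350 of 800 μL, but that fraction is the same for both. Because we later bring the RNA to a common concentration, these losses affect yield without changing the amount entering reverse transcription.

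Now let's follow the medium itself. Its water-soluble polymers enter the lysate, and enough carryover could inhibit the enzymes. However, the RNA binds to the beads while those polymers mostly leave with the supernatant and washes. Whatever survives is diluted again, with cDNA making up only a fifth of the PCR. A one-cycle delay would require roughly halving the cDNA yield, or losing a few percent of amplification efficiency in every cycle. Traces left after bead washing are unlikely to do either. Our negative controls would not reveal inhibition, but a dilution series on a few pairs would check it if an unexpected offset appeared.

We should therefore expect closely similar threshold cycles in the two collections for all eight genes, with mean paired differences near zero, roughly within half a cycle, and somewhat wider scatter in individual pairs. Differences among genes and among tumours should exceed any effect of storage format. We can trim off excess medium while the tissue is frozen and proceed with the paired analysis as planned.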